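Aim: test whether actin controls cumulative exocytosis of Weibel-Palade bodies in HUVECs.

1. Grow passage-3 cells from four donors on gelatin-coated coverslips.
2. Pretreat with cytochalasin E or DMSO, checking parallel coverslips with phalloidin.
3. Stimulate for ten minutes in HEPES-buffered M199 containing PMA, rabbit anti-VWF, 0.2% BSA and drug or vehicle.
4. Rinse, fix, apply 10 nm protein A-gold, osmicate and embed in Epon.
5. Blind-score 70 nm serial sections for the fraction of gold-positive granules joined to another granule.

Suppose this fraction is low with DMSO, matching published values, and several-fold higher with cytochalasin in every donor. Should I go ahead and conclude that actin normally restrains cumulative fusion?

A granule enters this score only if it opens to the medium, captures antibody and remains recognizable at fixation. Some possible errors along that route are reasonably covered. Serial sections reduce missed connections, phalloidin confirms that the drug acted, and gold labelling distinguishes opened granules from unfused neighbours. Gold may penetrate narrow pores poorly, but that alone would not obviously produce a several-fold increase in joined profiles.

Capturing antibody deserves a closer look, because it happens in living cells during the very process being measured. What does anti-VWF do to a granule that is trying to empty? VWF is a long multimer that must unfurl through a pore, and antibody can crosslink it there. Actin and myosin help expel the same cargo after PMA stimulation. The label and the drug therefore both act against release.

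Either obstacle alone might be tolerated, since contraction could force out antibody-bound VWF, and unbound VWF could escape slowly without contraction. Together they could leave a plugged granule whose membrane cannot be retrieved and remains available for further fusion. That would give a low DMSO value and a several-fold increase in every donor, even if losing actin by itself had no effect on cumulative fusion. Agreement with published controls cannot exclude this, because those values say nothing about the combination.

The risk is large enough that the conclusion should wait. Cross cytochalasin and DMSO with the presence and absence of anti-VWF during the ten-minute stimulation, and identify fused granules by applying antibody and gold after fixation, without permeabilisation. Only an increase that survives without antibody in the medium can be attributed to actin disruption itself.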